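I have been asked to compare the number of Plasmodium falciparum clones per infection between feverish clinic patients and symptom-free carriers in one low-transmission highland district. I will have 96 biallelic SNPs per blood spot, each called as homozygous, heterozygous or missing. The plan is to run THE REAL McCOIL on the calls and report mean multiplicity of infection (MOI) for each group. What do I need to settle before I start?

Blood-stage parasites are haploid, so a single clone carries one allele per SNP, and a sample with no heterozygous calls should come out at about 1. I can't rely on the software to deliver that. In simulated low-transmission P. falciparum populations, its categorical method, with the cap (maxCOI) at 20 and the default starting MOI of 15, puts some single-clone samples in the teens even though they have no heterozygous calls. Most samples are estimated accurately, but those few inflate the mean, and means are what I am comparing.

So the cap is my main decision, and I won't just set it high to be safe. In simulations, a cap matching the true maximum gives more accurate estimates than 20. My steps will be these.

1. I will choose a cap that is realistic for this district. As I don't know the true maximum, I will first try the highest MOI in earlier, independent local reports. The benefit of picking it that way isn't established, and too low a value would truncate complex infections, so the check below is part of the job.

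2. I will set the starting MOI within that cap.

3. I will use the same cap for patients and carriers, because estimates are sensitive to it and different caps could create or exaggerate a gap.

4. On the run I intend to report, I will count each sample's heterozygous calls and plot its estimate against that count, marking the two groups.

5. I will look at the samples with a count of zero. Any that sit well above 1 are likely artifacts. That includes values resting at my lower cap, which may only clip the error.

The write-up will state the cap and starting MOI, and I will not read a difference driven by those flagged samples as an effect of symptoms.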